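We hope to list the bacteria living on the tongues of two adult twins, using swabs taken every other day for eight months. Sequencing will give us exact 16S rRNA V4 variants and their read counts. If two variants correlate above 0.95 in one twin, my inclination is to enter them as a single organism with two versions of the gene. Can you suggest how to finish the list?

Search whole genomes for both sequences before joining any pair. Some human tongue variants follow nearly identical courses despite belonging to different families, so even your strict cutoff could give two organisms one entry.

Pick candidates within each twin from counts as well as proportions, and name them using the Human Oral Microbiome Database. BLAST them against genomes of those taxa and their close relatives, keeping each variant's top full-length hit in each genome.

Gene copies in one cell are typically about 99% alike. When your variants fit different taxa and match each other's genomes far less well, say under 90%, list two organisms and leave their synchrony unexplained.

When a genome has both, plot their read ratio by date. A ratio holding near that genome's copy ratio supports one entry, tentatively, because a reference cannot prove what shares a cell in this twin. Use two entries if it shifts beyond counting and technical noise or one variant is plentiful alone.

When similar variants share no genome, flag them as unresolved and publish the tally under both readings.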